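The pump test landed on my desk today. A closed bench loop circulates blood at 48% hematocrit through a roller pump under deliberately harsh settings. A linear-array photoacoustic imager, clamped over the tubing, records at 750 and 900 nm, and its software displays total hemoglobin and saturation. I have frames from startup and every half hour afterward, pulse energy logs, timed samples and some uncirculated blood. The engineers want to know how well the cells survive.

Normally I would take the hemoglobin display literally and expect a flat line from a sealed loop. But concentrated blood loses near-infrared signal as cells burst, even with every hemoglobin molecule retained. That display should roughly follow the surviving cells, which is what the engineers need.

I'll take amplitudes from one fixed region, correct for fluence and gain, and solve P = εHb·a + εHbO2·b at both wavelengths. Calling a + b at startup T0, and later sums T, I get survival from T/T0, lysis from 1 − T/T0 and intact hematocrit from 48% × T/T0. Saturation, b/T, could look steady throughout because the loss mostly divides out.

Support for this is slim, and my imager needs its own calibration. I'll fill identical tubing with uncirculated blood containing 0–30% of its clarified complete lysate, fit estimated against known lysis, and correct the time course. Repeated readings will set my detection limit, since early damage may hide in noise. Finally, I'll spin the timed samples to check hematocrit and assay them to confirm that total hemoglobin held constant.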